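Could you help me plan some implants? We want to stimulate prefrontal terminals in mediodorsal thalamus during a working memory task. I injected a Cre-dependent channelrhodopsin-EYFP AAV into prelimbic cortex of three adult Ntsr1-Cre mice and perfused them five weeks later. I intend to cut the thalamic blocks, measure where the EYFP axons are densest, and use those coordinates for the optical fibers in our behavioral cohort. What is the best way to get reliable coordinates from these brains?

A Cre line can label different projection classes in different cortical areas, so cutting only thalamus could miss a major target of your opsin.

Prefrontal findings with Ntsr1-Cre disagree between labs and rest on few animals. With GN220, expression can skip layer 6 and occupy a small layer 5a population projecting heavily to nucleus accumbens. With a line listed as GN209, it is mostly layer 6 corticothalamic, with scattered layer 5 cells. Nobody has tested whether the founder is responsible, so let your pilot brains decide.

First, look up your founder line. Section each whole brain and immunostain EYFP to reveal thin axons. At the injection site, count labeled cells and counterstain for calbindin, Ctip2 and FoxP2. The gap between the calbindin and Ctip2 bands is layer 5a, while FoxP2 marks layer 6. Then measure axon length per imaged volume in both accumbens and thalamus, comparing them within each mouse.

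If you find layer 6 cells and dense thalamic axons, choose your coordinates. Otherwise, pilot FoxP2-Cre, remembering that its axons also reach the ventral tegmental area.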